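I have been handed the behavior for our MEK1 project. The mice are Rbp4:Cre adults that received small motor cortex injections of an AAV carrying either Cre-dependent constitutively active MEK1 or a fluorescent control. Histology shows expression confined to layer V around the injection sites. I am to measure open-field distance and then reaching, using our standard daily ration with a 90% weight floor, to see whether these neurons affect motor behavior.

Does anything here argue against rationing? It would if the MEK1 allele were inherited. Rbp4:Cre would then activate it in liver too, giving enlarged livers, a risk of death under mild restriction, and inactivity that might be systemic. I would then fast for only 2-4 hours before 5-minute sessions.

Our construct went directly into cortex, though, so Cre in the liver has nothing to activate. I will run the open field first, ration as usual with daily health checks, and interpret differences from vector controls as effects of the cortical manipulation.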